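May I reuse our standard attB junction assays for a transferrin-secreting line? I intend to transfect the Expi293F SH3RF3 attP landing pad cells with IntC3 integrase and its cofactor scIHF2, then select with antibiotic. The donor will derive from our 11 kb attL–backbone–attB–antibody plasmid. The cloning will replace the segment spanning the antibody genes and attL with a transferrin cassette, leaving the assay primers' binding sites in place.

Your cloning removes attL, leaving attB as the only donor site the integrase can join to the pad's attP. With the parent plasmid, selected, targeted clones in these cells mostly carry everything inserted through attL and escape attB assays. That route disappears along with the site, and attB-only donors do integrate through attB at this pad.

Calculate your product sizes from the new plasmid opened at attB, backbone included, since the full circle goes in. Then genotype the transferrin clones with your standard assays.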